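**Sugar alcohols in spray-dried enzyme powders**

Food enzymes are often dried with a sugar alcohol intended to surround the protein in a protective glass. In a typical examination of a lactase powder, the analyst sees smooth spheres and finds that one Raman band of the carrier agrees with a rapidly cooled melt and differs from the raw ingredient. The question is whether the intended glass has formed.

Such agreement speaks only against the raw ingredient's crystal form. Sugar alcohols can pack in several ways, and another packing might mimic the melt at that frequency while preserving the sprayed droplet's shape. Order must therefore be measured separately. Collect powder from the chamber wall and collection vessel, fresh and after storage, and promptly run X-ray diffraction on each portion. Sharp carrier reflections indicate crystals, whatever the band suggests. Accept a glass, within detection limits, only when the carrier scatters diffusely and all its Raman bands resemble the melt's.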